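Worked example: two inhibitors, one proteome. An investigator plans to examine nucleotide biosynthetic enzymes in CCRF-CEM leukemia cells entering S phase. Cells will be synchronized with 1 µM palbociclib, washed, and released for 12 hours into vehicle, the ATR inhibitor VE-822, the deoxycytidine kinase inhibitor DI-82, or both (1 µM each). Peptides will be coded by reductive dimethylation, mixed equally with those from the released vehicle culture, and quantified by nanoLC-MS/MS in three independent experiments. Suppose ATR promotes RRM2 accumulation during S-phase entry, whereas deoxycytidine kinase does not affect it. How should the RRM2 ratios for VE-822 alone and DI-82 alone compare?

Palbociclib inhibits CDK4/6 and holds the cells in G1, when RRM2, the small subunit of ribonucleotide reductase, is scarce. After washout, the cells move into S phase and accumulate RRM2 to supply deoxyribonucleotides. Twelve hours allows time for this rise, so the released vehicle culture provides a reference in which RRM2 has already increased.

Reductive dimethylation gives peptides from the treated and reference cultures different masses. Because equal amounts are mixed, the treated-to-vehicle ratio reports RRM2 abundance relative to total protein. A ratio of 1 means that RRM2 accumulated normally, and a ratio below 1 means that it fell short of the normal rise.

VE-822 inhibits ATR. Since ATR promotes the accumulation, these cells should have less RRM2 at 12 hours than the vehicle cells. The protein need not disappear or drop below its G1 level, because other inputs to its expression remain. DI-82 inhibits deoxycytidine kinase in the salvage pathway. That can change where the cells obtain their nucleotides, but by the stated assumption it leaves RRM2 accumulation intact.

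One might ask whether residual palbociclib or incomplete release could lower RRM2 and imitate ATR inhibition. All the cultures undergo the same arrest and wash, however, and the reference is itself released for the same 12 hours. A shared delay could make the contrast smaller, but it would not selectively lower RRM2 in the VE-822 culture.

The ratios should be combined across RRM2 peptides within each experiment and then averaged on a log scale over the three experiments. The size of the decrease depends on how much of the accumulation requires ATR, which the premise does not specify. The VE-822-to-vehicle ratio should be below 1, while the DI-82-to-vehicle ratio should be close to 1.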